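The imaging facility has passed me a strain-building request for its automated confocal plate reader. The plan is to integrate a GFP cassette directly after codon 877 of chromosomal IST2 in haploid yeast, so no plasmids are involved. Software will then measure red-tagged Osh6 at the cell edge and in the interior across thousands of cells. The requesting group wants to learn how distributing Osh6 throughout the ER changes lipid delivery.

The cassette removes the plasma membrane anchor from the only copy of Ist2 while keeping its long disordered linker. Native expression is no safeguard here. Tagged Ist2[1–877] can mislocalize and apparently aggregate even from its own promoter, and a replacement plasma membrane anchor rescues it. The linker seems to need attachment at both ends. Our software could score internal clumps as successful relocation, however many cells it counts.

I'll propose this order of work.

1. I'll make the requested strain as a comparison only. Results from other labs are mixed, tags may matter, and aggregation is an inference from images, so I'll inspect several independent integrants myself.
2. To ask whether the native anchor matters, I'll build a version ending in a prenylation signal, with GFP at the N terminus. It restores tethering, so it can't provide general ER targeting.
3. To move Osh6, I'll graft residues 704–761 onto well-behaved ER membrane proteins, facing the cytosol. This is untested, so I'll pilot several hosts.
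4. I'll put 23 or 40 spacer residues on the ER side, because a binding region pressed against that membrane recruits poorly.
5. I'll image the grafts in ist2Δ, since endogenous Ist2 would compete for Osh6 and could mask defects in Ist2 variants by dimerizing. Every plate gets full-length Ist2 and organelle markers. Peripheral patches overlapping a tricalbin indicate contacts, while general ER should include a nuclear ring. Recurring weak signal or stray puncta will mean redesigning, as choosing dim clones is no dependable cure.
6. I'll measure Osh6 recruitment separately against a binding-site mutant, because some Osh6 is cytosolic anyway.
7. I'll test function with a phosphatidylserine reporter and with growth of ist2Δ psd1Δ cells without ethanolamine.

The large automated run can start once a graft passes the localization and recruitment checks.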